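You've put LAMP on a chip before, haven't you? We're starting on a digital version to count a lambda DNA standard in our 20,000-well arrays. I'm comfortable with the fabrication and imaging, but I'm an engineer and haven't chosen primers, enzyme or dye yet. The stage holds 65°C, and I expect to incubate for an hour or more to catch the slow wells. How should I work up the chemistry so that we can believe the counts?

I haven't run one myself, but I'd get the chemistry working in tubes first, then check the chip counts against digital PCR. Digital LAMP often undercounts because some molecules never start, while long incubations add false positives, so you need to measure both errors.

Order two or three published lambda sets with loop primers. Start with Bst 2.0 WarmStart at 0.32 U/µl, so little happens during loading, in its buffer with 8 mM total magnesium and 1.4 mM each dNTP. Use 1.6 µM FIP and BIP, 0.2 µM F3 and B3, and 0.4 to 0.8 µM loops. Add 1 to 2 µM SYTO 9, about 1 mg/ml BSA to limit wall losses, and ROX to identify filled wells. On a qPCR machine, pick the set with the widest gap between 100 copies and the blanks. If its blanks rise within 90 minutes, try trimming the F1c and B1c segments of FIP and BIP together from their 5' ends, to about 17, 15, 14 and 12 bases. Shorter versions can give less background, but it varies by set, so compare all four pairs.

On chip, image every minute or two for 90 minutes, including at least three blank arrays. Choose a cutoff where the positive count has plateaued and blanks remain negligible, then fix it for later runs. You may need less than an hour, and a count that keeps creeping up may just be background. If there's no clean window, change primers or use a sequence-specific probe. Watch ROX for evaporation, especially at the edges, and treat clusters of positives as possible leaks.

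Next, run triplicate dilutions from about 0.01 to 2 copies per well. Mean occupancy is minus the natural log of the negative fraction, which you divide by measured well volume to get concentration. Linearity alone won't prove accuracy, since missing half the molecules still gives a straight line. If you fall short of digital PCR, try more enzyme or BSA and a slightly lower temperature.

Dilute lambda in low-bind tubes with carrier, after five minutes at 65°C to separate its sticky ends. Denaturing at 95°C can improve detection, but the strands then partition separately and can double your count. Keep used chips sealed and away from setup.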